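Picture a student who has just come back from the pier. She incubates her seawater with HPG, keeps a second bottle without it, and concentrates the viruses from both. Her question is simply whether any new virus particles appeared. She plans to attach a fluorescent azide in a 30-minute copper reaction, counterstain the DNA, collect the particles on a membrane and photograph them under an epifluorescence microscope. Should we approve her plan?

The customary half-hour click has a weakness, which is that virions may come out too dim for a flow sorter to distinguish from noise. If she were sorting, we would start her on six oxygen-free hours with 0.1 µM dye. But look at her instrument. A microscope gathers light from stationary particles over a whole exposure, and the short reaction is generally adequate for that. So yes, she keeps her 30 minutes, photographs sample and control at equal exposure, and looks for spots carrying both stains.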